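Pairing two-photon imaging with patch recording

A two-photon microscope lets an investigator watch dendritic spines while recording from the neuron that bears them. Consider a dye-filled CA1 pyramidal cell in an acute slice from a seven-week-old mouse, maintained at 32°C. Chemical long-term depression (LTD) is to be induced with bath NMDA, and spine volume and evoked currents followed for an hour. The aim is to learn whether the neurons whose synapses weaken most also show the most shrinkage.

Each point in this comparison requires one neuron to stay healthy for the whole session. Simple washout does not ensure that. Slice physiologists find that as little as 3 minutes of 20 µM NMDA leaves some of these cells depolarized for good, and abandoning them can restrict both measurements to the hardiest neurons. Although rinsing serves for brief spine imaging in coverslip cultures, a patched cell in a slice is at risk whichever instrument observes it.

Perfuse throughout with artificial cerebrospinal fluid containing 1.3 mM MgCl₂ and 1 mM sodium ascorbate. Collect baseline images and currents, give the pulse, and switch without delay to the NMDA receptor antagonist APV, at 100 µM for 5 minutes. Then return to the recording solution. An antagonist applied after induction still allows synaptic depression, although nobody has established how this procedure compares with washout in cell loss or LTD size.

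Image control neurons on the same schedule with APV alone, and tally lost cells in both groups. If treated cells keep failing, reduce the NMDA concentration or duration and verify that currents still depress.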